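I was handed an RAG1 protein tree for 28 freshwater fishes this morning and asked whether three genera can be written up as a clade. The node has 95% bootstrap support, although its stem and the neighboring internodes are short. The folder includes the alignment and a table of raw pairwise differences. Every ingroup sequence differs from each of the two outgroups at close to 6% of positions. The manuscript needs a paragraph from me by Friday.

Slowly evolving sequences retain ancestral residues, so they can end up grouped, with high support, when faster lineages attract each other. That requires unequal divergence. Here every sequence is about equally far from the outgroups, measured without the tree, and at 6% saturation is unlikely to hide a contrast. There is no slow subset to be left behind, so I won't spend time on repeated pruning and ranking. I'll check the alignment, vary the model and taxon sampling, and report the clade as this gene's result if it holds.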